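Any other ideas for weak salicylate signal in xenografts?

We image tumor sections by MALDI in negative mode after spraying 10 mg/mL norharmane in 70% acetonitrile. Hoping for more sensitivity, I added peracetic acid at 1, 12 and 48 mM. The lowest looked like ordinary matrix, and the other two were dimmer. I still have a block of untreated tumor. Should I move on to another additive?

Not yet, because you may have stepped over the useful range. Peracetic acid helps around 5 mM, where crystals become fine and even. Merely doubling that gives less signal than adding nothing, and excess makes the coating coarse.

Spot identical amounts of salicylate on untreated tumor in triplicate, then spray matrix containing 0, 2, 3.5, 5 or 7 mM. Compare raw m/z 137.02 intensities and check the crystals microscopically on the tumor itself, as glass behaves differently. Keep the strongest reproducible gain with a fine coating, favoring less additive when results are close.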